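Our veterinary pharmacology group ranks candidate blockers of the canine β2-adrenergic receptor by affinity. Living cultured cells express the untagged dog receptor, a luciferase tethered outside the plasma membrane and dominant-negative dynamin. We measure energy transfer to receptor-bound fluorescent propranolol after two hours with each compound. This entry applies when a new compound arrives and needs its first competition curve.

1. **Incubate matching plates for 2 hours, one on ice and one at room temperature.** Blocking endocytosis does not stop receptors from reaching the surface. At room temperature, low ICI118,551 concentrations raise the β2 signal, possibly by that route, and ice restores normal competition. The evidence covers only that pairing, so check each new one.
2. Include tracer-only, tracer-free and saturating-competitor wells to define each plate's signal range.
3. Add substrate and read without washing, working quickly to limit warming.
4. Subtract the tracer-free ratio, normalize to tracer alone and look for a reproducible rise above 100%. Keep those points, since trimming them or fixing the top conceals an unreliable fit.
5. If ice removes a rise, use ice, because a cellular response is likely. If the rise persists, test for optical interference in cells without transfected receptor. If neither plate shows one, room temperature is acceptable.
6. Confirm that longer incubation leaves the IC50 unchanged, because cold slows binding.
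7. Fit monotonic curves and calculate Ki = IC50/(1 + [tracer]/Kd). Measure Kd and rank compounds at one stated temperature, since affinity can vary with it.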